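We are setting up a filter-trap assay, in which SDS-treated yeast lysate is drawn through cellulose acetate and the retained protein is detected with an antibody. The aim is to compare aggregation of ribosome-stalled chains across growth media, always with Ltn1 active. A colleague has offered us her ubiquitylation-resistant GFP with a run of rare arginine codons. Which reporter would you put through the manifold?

Use a lysine-free, HA-tagged Protein A ZZ domain, stalled at the end of an mRNA cut by a hammerhead ribozyme. A filter can only catch aggregates that the cells make. Removing lysines allows alanine-threonine tailing despite Ltn1, but lysine-free GFP accumulates poorly, and its arginine-stalled form shows no aggregates in plain extracts. ZZ tolerates the substitutions and aggregates clearly with the ribozyme, so keep that pairing. The support comes from qualitative westerns, so first confirm a slow smear by gel and check that a stop-codon control leaves your filter blank.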